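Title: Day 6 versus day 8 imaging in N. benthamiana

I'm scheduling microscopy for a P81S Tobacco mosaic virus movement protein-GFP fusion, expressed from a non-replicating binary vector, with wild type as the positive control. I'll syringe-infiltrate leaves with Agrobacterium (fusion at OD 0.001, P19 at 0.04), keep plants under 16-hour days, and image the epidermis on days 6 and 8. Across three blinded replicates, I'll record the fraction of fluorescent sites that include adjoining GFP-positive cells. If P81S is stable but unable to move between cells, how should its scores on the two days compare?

Agrobacterium delivers T-DNA to individual cells, and at OD 0.001 the fusion strain transforms scattered epidermal cells, usually well separated from one another. The more abundant P19 strain sustains expression but contributes no fluorescence. Because the vector does not replicate or spread in the plant, a multicellular fluorescent site mainly reflects the fusion passing through plasmodesmata from one source cell.

Neighbours could also light up through independent transformation. To mimic movement increasing with time, though, that would have to be common and keep occurring late. At this dilution, adjacent hits are occasional, and most T-DNA transfer takes place in the first two or three days. Chance pairs should therefore already be visible by day 6 and add a similar small background on both days. With P19 present and the protein stable, source cells should remain readily detectable on day 8.

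An immobile P81S fusion should therefore score low, near that background, on both days, with no meaningful rise from day 6 to day 8. Most sites will be single fluorescent cells, with an occasional pair. Wild type should give a clearly higher fraction of multicellular sites, typically a bright cell with dimmer neighbours, and may spread further by day 8. Either day should reveal the defect, so you can keep the schedule as planned.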